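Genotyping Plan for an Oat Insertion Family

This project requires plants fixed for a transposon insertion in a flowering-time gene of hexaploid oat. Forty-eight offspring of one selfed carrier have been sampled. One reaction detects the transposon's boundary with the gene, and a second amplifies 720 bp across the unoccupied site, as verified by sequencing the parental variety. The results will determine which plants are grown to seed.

Primers that are specific while their intact target is present can amplify a same-sized homeolog when both target copies are interrupted. Homozygotes can thus give both bands despite the parental check. We will sequence the 720 bp product from each two-band offspring and compare it with all three subgenomes. A target match will support hemizygosity. Consistent homeolog bases will indicate probable homozygosity, to be confirmed with more selective primers. Should all products match the target and the family contain no homozygotes, we will treat the insertion as possibly abnormal and seek another.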